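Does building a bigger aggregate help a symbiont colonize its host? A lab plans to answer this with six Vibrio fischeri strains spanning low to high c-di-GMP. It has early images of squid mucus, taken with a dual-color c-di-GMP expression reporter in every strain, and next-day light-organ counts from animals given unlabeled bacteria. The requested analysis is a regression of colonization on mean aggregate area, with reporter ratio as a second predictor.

Work back from where each variable came from. Colonization was achieved by unlabeled cells, whereas area was produced by cells making reporter in step with their c-di-GMP. If strong induction disperses aggregates, a strain that normally builds large ones enters the regression as a builder of small ones. With six strains, that one misplaced point can flatten or reverse the slope. Adjusting for the ratio cannot help, because it comes from the same affected cells.

The area predictor must therefore be measured afresh. Give separate squid either a constitutive-GFP-only version or the sensor version of each strain, at equal doses, and image at about three hours. Favor GFP when allocating animals, and use only their areas and counts, including zeros, in the regression.

Check each sensor version against its GFP counterpart for area, count and compactness, working down from the strongest signal. Resolve conflicts with constitutive mCherry. Admit a background-subtracted responsive-to-constitutive ratio only for strains that match, and mark the rest as unmeasured in the host. Such disruption is documented only qualitatively, so no correction factor exists to rescue the old areas.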